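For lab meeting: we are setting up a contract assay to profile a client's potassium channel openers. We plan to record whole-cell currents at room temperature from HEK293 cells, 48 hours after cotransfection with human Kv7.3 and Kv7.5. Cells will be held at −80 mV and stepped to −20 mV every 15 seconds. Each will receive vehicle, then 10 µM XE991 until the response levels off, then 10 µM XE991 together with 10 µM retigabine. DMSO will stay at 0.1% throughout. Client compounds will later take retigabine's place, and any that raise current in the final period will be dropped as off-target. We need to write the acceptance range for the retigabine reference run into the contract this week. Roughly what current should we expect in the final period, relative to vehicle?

The obvious expectation is that current stays near zero, because XE991 has blocked the channels and retigabine has nothing left to open. That assumes 10 µM is saturating, as it nearly is for Kv7.2/7.3, where half-block occurs around 1 µM. Kv7.5 is much less sensitive, with half-block around 60 µM, and the Kv7.3/7.5 heteromer cannot be assumed to behave like Kv7.2/7.3. Results differ between labs, however, on how much Kv7.5-containing current survives 10 µM XE991 and how far retigabine restores it.

Waiting for a plateau does not solve this, since a plateau shows only that inhibition has stopped developing. XE991 also favours activated channels, so brief steps from −80 mV may limit block. Constant DMSO removes the solvent as an explanation for differences between periods. Both subunits respond to retigabine, so any unblocked channels should be enhanced.

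Taking an illustrative half-blocking concentration of 10 to 60 µM for the heteromer, the fraction remaining would be between 10/(10 + 10) = 0.50 and 60/(60 + 10) ≈ 0.86. Channels are already substantially activated at −20 mV, which limits the gain from shifting activation, but retigabine can also increase maximal current. Assuming a 1.5- to 2-fold enhancement gives 0.50 × 1.5 = 0.75 to 0.86 × 2 ≈ 1.7 times vehicle. Greater opening could deepen the block and pull these values down.

The best expectation is therefore a final current around the vehicle level, possibly above it, and higher than with XE991 alone. Confidence is fairly high that substantial current will remain, but low in the exact ratio, which is too uncertain to serve as a contractual limit. The proposed rule consequently risks discarding genuine Kv7 openers as off-target.

The acceptance range should be set from a pilot of this exact protocol before signing, and the rejection rule should be withheld until a blocking condition is shown to suppress this channel even with retigabine present.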